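A fish biologist might expect weakened muscle to look damaged. In zebrafish larvae given a muscle-wasting steroid, however, it often appears sound until warmth provokes swimming. Resting animals probably never pull hard enough on their fibres to detach them.

Similarly, the peptide substance P adds nothing detectable to nerve firing when an isolated mouse colon is inflated briefly, probably because little is released. Its contribution emerges with sustained high pressure. Both tests miss an influence by omitting the circumstances that engage it.

**Worked case**

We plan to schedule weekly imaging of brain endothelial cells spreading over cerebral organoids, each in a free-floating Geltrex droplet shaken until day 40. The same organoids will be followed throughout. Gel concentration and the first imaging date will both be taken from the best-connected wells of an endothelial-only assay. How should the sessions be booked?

Those wells, like the quiet larva and the short inflation, omit the challenge. They will favour soft gel, whose breakage would interrupt the series. They also omit the organoid, so their timing is no guide either.

In real cultures, the droplet is a carrier that releases cells onto the tissue as it degrades. Denser gel delivers later, but 80% still produces networks, however poor it looks alone, while 60% breaks easily. Embed in 80%, with 50,000 cells per 25 µL. Track droplet area in a shaken organoid pilot, and book the sessions from when the cells reach the surface.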